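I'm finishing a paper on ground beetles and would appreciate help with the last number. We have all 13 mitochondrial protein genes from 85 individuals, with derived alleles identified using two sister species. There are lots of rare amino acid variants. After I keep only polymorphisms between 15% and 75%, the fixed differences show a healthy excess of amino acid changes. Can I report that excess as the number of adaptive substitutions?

That number probably includes harmful substitutions. Without recombination, sweeps pull weakly deleterious mutations to fixation, and your upper cutoff removes the variants revealing this.

Compare R = amino acid variants/(silent variants + 1) below 15% and at 15–75%. If the rare class is clearly higher, your positive excess makes hitchhiking likely. Recalculate R using every unfixed variant at 15% or more, then take amino acid fixations minus R × silent fixations. Publish both estimates.

Be cautious if amino acid variants crowd the top frequencies: clonal interference favours your original window, while background selection can push both estimates too low.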